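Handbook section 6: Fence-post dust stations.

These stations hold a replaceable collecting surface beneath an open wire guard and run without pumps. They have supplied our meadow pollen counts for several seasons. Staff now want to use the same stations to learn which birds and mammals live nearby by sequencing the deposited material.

Captured DNA reveals an animal only if it extracts and amplifies cleanly.

1. Load dry sterile cotton gauze, because paraffin gauze may reveal only half as many taxa.
2. Never substitute adhesive plate seals, whose spurious PCR bands resist troubleshooting.
3. Process the entire gauze with DNeasy Blood & Tissue, using one hour of bead-free lysis, because other kits can forfeit cotton's benefit.
4. Before routine use, compare wildlife counts from adjacent, equal-area surfaces with randomly assigned kits, because the supporting evidence is slim and comes from other mounts.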